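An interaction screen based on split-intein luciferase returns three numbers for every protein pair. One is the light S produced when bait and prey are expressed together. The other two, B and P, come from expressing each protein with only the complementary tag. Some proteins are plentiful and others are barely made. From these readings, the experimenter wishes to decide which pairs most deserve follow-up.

Light comes from both binding and accidental encounters, so judging binding requires predicting the accidental part. Write x = log10(B × P) and y = log10(S). If each tenfold increase in the product multiplies accidental light by a constant factor, non-binders follow y = α + βx.

Dividing S by B × P amounts to subtracting x, which leaves those pairs at α + (β − 1)x. Because β can fall well below one, this remainder can decline with expression, unfairly demoting plentiful proteins. Subtracting the whole line removes the trend:

**score = y − α − βx.**

To obtain α and β, measure dozens of presumed non-binders alongside the candidates and controls, covering the same span of x, and regress y on x for those non-binders only. The score is then the logarithm of fold excess over background. Follow up the largest scores above the non-binders' 95th percentile, remembering that low scorers may still bind.

Straightness is not established for every setup, so verify that non-binders omitted from the regression scatter evenly around zero at all x.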